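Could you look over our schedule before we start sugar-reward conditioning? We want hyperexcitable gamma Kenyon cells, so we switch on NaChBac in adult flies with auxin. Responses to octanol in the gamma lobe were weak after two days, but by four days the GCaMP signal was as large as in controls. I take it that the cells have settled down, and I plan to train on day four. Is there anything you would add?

Check firing on day four first, because axonal calcium can recover while these cells remain almost unable to spike. Patch about ten somata in vivo per group, including auxin-fed controls without NaChBac. From near −60 mV, inject one-second steps from −40 to +100 pA, 10 pA apart. Plot fast, narrow spikes against current, leaving out plateaus over 100 ms. A curve below the controls means you have suppressed the cells and need another tool. Without a patch rig, average odour-evoked ΔF/F across every cell body, including non-responders, without thresholding.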